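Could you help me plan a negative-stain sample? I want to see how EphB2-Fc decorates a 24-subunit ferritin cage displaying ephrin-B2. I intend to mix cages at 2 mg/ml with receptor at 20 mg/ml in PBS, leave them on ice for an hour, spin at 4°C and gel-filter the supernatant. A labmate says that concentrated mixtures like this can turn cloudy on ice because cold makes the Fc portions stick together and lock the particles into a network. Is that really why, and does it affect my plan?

That explanation is only a possibility. Concentrated BAFF 60-mer with excess atacicept, another Fc-fusion receptor, does precipitate on ice, but the molecular reason is unknown. That precipitate dissolves at room temperature, so it is not permanently locked together. Whether your pair does the same in PBS has to be tested, because a cold spin could put your complex in the pellet and leave you purifying free receptor.

Before committing the batch, make a small aliquot at the working concentrations. Chill it for one hour beside a tube of cages alone and a tube of EphB2-Fc alone. Look at all three, then warm the mixture to room temperature without diluting it, so that temperature is the only change.

- If either protein precipitates by itself, adjust its buffer or concentration first.
- If nothing precipitates, spin and load as you planned.
- If the mixture stays cloudy after warming, try dilution, more receptor or a monovalent EphB2 ectodomain.
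- If the mixture clouds on ice and clears on warming, try recovering the complex from the pellet.

For that recovery, incubate the batch on ice for an hour and spin at 4°C. Save the supernatant until you have the complex in hand. Redissolve the pellet in your buffer at room temperature and keep it off ice afterward. Run gel filtration in the same buffer, also at room temperature, and collect the peak ahead of free receptor.

Aggregates elute early too, so image that peak beside bare cages. Start at about 20 µg/ml, apply 2.5 µl per grid and stain with 2% (w/v) uranyl formate. Look for separate, intact cages with an added coat.

If you cannot spare a test aliquot, keep both fractions from the spin, resuspend any pellet in room-temperature buffer and put whatever dissolves over the column.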